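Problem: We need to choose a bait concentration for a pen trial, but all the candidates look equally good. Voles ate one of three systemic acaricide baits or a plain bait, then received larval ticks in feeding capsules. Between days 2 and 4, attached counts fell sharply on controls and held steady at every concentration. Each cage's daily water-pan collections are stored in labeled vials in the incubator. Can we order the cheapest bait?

Count the replete larvae in each vole's vials before ordering. For each concentration, calculate efficacy as 100 × (C − T) / C, where C and T are mean replete larvae per control and treated vole. Repeat with molted nymphs after about eight weeks, and choose on those figures. Steady attachment counts can make a weak bait look perfect, because microscopy misses feeders, dead larvae stay attached, and newly visible larvae mask departures. Also check which voles yielded survivors, since one that ate little bait can account for them all.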